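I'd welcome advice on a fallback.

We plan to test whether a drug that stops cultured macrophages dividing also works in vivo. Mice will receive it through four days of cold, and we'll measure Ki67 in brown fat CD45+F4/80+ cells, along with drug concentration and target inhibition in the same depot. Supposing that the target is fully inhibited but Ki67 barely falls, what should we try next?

Most people would blame delivery, but full inhibition in the depot would dispose of that.

I'd look at your use of a single label to name the responding cells after the animal's state has changed. Labels can extend to other populations, whose behaviour then passes for the target's. In worms, a "neuronal" promoter, rab-3, can become active in the ageing gut, so effects assigned to neurons may arise there.

If your cycling cells are another lineage that ignores the drug, you could discard a good compound. That is plausible, because cold brown fat accumulates monocyte-derived dendritic cells bearing F4/80, and expression data suggest that dendritic cells, rather than macrophages, do most of the dividing.

Before changing the dose, divide the gate. Remove eosinophils and monocytes, then score two-hour EdU uptake separately in CD64+MerTK+ macrophages and in the remaining CD11c+MHCII+ dendritic cells. Examine the vehicle group first. If its macrophages hardly label, you need another model, since there is little macrophage division here to block.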